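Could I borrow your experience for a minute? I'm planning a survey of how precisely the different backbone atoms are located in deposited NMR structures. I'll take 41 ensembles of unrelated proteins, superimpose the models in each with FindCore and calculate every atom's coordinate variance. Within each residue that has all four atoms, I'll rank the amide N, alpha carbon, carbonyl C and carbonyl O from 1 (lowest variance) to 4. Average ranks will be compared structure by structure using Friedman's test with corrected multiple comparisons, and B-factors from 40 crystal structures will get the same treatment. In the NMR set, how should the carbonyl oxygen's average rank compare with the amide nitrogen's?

My first thought is that the oxygen should rank higher. The nitrogen sits in the main chain, close to the line joining successive alpha carbons, while the oxygen sticks out roughly 1.7 Å from it. Any uncertainty in the peptide plane's orientation swings the oxygen much further, and typical NMR restraints locate it only indirectly, whereas NOEs to the amide proton help pin down the nitrogen.

Could the FindCore overlay manufacture that difference? Variances do depend on the fit, and atoms used for fitting gain a slight advantage. But each model moves as a rigid body, with just six parameters shared over hundreds of atoms. A different sensible fit would change the variances of whole regions, shifting atoms a couple of ångströms apart by similar amounts. It could flip some close ranks, but it couldn't selectively displace oxygens pointing in all directions across 41 unrelated proteins.

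So the first reading holds. Expect the oxygen to have the highest average rank of the four, clearly above the amide nitrogen in most ensembles.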